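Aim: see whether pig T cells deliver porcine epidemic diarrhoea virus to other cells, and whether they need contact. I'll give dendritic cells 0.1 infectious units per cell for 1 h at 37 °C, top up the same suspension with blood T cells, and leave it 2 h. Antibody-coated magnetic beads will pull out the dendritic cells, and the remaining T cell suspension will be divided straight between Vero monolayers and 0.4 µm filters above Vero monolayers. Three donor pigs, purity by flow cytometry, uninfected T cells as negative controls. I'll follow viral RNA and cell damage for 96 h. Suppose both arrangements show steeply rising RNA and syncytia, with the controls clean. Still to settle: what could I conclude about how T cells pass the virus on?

Follow the liquid through your protocol. Virus goes onto the dendritic cells, T cells are added to that same suspension, the beads remove the dendritic cells, and what remains goes onto Vero cells. No step removes the inoculum, so the T cells arrive in medium that still contains whatever virus the dendritic cells didn't take up.

Would that be enough to matter? As a rough illustration, a million dendritic cells would receive 100,000 infectious units. Even if uptake and three hours at 37 °C removed 99%, about a thousand would remain, and a few can start an infection that spreads through Vero cells over 96 hours. The virions are roughly 0.1 µm across and pass through a 0.4 µm filter. Carryover alone is therefore likely to give rising RNA and syncytia in both arrangements. Your uninfected controls never meet the inoculum, and flow cytometry for purity doesn't detect free virus, so both would look fine.

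A few residual virus-bearing dendritic cells could also seed infection. High purity limits this, and it is minor beside the inoculum, but it becomes relevant once the medium is clean.

From that result, you could conclude only that the suspension contained infectious virus, some of which could cross a filter. It wouldn't show that T cells carried it or that their transfer is independent of contact. Wash the dendritic cells thoroughly before adding T cells, then wash the separated T cells and resuspend them in fresh medium. Test the cell-free supernatant of that final suspension on Vero cells, and take virus-loaded dendritic cells without T cells through the whole procedure. Count early infectious foci too, since late amplification hides differences in the dose delivered. If those controls are negative, infection only in direct co-culture would support a need for contact, while infection beneath the filter would support release of virus from T cells.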